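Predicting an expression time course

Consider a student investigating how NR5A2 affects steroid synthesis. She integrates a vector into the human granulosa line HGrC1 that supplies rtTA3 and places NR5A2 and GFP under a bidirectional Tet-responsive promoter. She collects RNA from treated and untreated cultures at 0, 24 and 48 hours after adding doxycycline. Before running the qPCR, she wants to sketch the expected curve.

The sketch should begin with the history of the host. Immortalization left HGrC1 expressing tTA, which binds Tet operators when doxycycline is absent. Her transgene is therefore likely to be on already. Treatment exchanges tTA for rtTA3, so she should draw a high, roughly level line in place of the familiar 10-100-fold climb. It may drift either way according to the activators' relative strength. Continuous expression has been reported in this host, but the level curve is a prediction that her samples must test.

For each sample, she subtracts reference Ct from transgene Ct to obtain ΔCt. Induction at each time is 2^(untreated ΔCt − treated ΔCt). She must also examine baseline ΔCt and GFP, since a constantly active vector and a failed one can both give ratios near one. A Tet-responsive reporter lacking rtTA checks the cause: in parental cells, it should be bright until doxycycline is added.

If so, she should treat NR5A2 as constitutive and compare steroid output in several clones with identically selected GFP-only controls.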